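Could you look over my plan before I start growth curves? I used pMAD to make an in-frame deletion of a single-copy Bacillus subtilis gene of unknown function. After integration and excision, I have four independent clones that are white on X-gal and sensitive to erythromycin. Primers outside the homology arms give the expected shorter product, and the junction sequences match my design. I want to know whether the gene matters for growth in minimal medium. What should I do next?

Hold the growth curves until you know that the gene has left the whole genome. During pMAD construction, a clone can acquire a copy at another locus, even from a single-copy parent. Your junction data describe only the native site, and your plates report only vector markers. If a displaced copy were expressed, growth could look normal and you might wrongly dismiss the gene.

1. Colony-purify all four clones, and treat any frozen stocks as provisional.
2. Design two primers wholly inside the deleted sequence, avoiding the arms, retained codons and anything shared with paralogs.
3. Run this PCR on each clone, on parental DNA and without template.
4. Using the same clone DNA, amplify an unrelated locus and test for the pMAD backbone.
5. Accept clones lacking both internal and backbone products, provided the positive controls amplify and the no-template lane is blank.
6. Restreak clones with an internal band and retest fresh DNA, since mixed cultures and contamination also produce it. Discard those that stay positive.

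The evidence for displaced copies is brief and gives no frequency, but checking your own clones is cheap.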